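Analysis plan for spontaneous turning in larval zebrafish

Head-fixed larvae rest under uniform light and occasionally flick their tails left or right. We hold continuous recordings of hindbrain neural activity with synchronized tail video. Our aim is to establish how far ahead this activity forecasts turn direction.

These data arise as activity drifts slowly and only sometimes ends in a turn. Turn-aligned decoding can therefore ramp over the activity's relaxation time without forecasting anything.

We will instead sample past-only windows regularly, labeling each left, right or nothing within several horizons. Prediction will require lower held-out log loss for direction than a signal-free model, at natural class frequencies.

Aligned curves will be tested against simulations with matching dynamics and independently gated, rate-matched turns, a null that label permutation cannot supply. This procedure remains unvalidated on real recordings.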